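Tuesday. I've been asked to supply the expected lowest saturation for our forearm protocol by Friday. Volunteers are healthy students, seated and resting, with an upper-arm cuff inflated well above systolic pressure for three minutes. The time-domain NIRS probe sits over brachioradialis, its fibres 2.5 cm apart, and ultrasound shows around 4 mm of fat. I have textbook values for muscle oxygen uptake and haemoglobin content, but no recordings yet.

An occlusion slope reflects the instrument as well as the muscle, because reported saturation depends on the volume sampled and the algorithm applied. Converting my textbook oxygen uptake into a slope would skip both. I could easily land near 11 points per minute, which would suit some clinical continuous-wave oximeters but be about two and a half times too steep here. Nor can I argue that time-domain sees deeper and must fall faster. A bulk fit still includes skin and fat, although that is only a possible explanation for the gap.

So I'll start from values for our kind of instrument, spacing and muscle: a baseline near 70% and a fall of about 4 points per minute. My estimate is 70 − 4 × 3 = 58%, provided the early slope holds. Rates of 3 to 5 would give 61% to 55%, and plenty of individuals will lie outside that.

I'll mark this provisional, since it rests on one instrument design, and check it by fitting the first minute of our pilot traces. If they look shallow, I'll check for a finger pulse before blaming the cuff.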